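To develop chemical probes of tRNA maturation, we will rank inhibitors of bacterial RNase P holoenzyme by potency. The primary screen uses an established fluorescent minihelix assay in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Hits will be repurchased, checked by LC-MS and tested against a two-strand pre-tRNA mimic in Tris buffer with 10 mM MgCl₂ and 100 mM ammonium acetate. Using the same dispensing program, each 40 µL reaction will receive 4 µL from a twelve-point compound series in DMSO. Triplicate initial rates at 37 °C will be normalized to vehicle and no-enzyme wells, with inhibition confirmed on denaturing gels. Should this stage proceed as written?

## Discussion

Repurchase and LC-MS address compound identity, and the gels should expose fluorescence artefacts. Lowering magnesium may reorder the hits, but that is useful, since it moves you toward physiological conditions.

The dispensing program carries something over, though. Adding 4 µL to make 40 µL gives 10% DMSO again, now with a tenth of the magnesium, a quarter of the salt and a different substrate. A minihelix is a hairpin, so its pairing is independent of concentration and well supported by the primary buffer. Your mimic needs two separate strands to stay together, presumably at nanomolar concentrations. That much DMSO typically lowers duplex melting temperatures by several degrees, and the weaker buffer costs some more. A long, GC-rich pairing would tolerate this, but something like a seven base pair acceptor stem could be marginal at 37 °C. The tertiary folds of the substrate and catalytic RNA also have less support, so solvent tolerance in the screen says little about tolerance here.

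Would your controls catch it? Complete failure would be obvious, but a partly disassembled substrate would simply give a lower vehicle rate, which gets defined as 100%. Denaturing gels cannot show whether the strands were paired. Meanwhile, compounds that bind RNA could shift that marginal equilibrium and appear more or less potent for reasons unrelated to the enzyme.

Without the sequences I can't say this will happen, but I consider it a substantial risk to the ranking and would not proceed as written. Reprogram the addition to give about 1% DMSO, using 0.4 µL of tenfold stronger stocks where solubility permits. Before committing compounds, run a vehicle titration from zero to 10% in the secondary buffer at 37 °C, and confirm that your chosen level preserves both the rate and extent of cleavage.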